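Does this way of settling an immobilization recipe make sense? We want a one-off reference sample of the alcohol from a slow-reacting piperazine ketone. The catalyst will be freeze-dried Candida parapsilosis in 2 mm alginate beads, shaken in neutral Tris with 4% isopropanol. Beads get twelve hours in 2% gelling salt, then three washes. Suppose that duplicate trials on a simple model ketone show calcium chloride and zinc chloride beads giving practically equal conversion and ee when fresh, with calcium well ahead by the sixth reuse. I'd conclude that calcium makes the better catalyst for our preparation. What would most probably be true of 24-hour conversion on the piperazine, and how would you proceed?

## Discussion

A one-off preparation uses fresh beads, so calcium's lead at the sixth reuse measures a durability that is not needed. The relevant result is the fresh tie. Even that transfers poorly, because an easy ketone may approach equilibrium or be limited by diffusion into 2 mm beads, hiding differences in enzyme activity that a slow substrate would expose.

During twelve hours of gelling, the metal reaches the freeze-dried cells, whose membranes are leaky, as well as the alginate. Washing removes free salt but leaves a large bound reservoir. Zinc could poison the cells, but the fresh model result argues against severe early damage. It could also increase permeability or support zinc-dependent alcohol dehydrogenases, which this yeast possesses. Leakier cells would lose cofactor over repeated cycles while admitting substrate more easily in the first, so poor reuse is compatible with good initial performance.

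The piperazine also travels differently from the model ketone. If it retains a basic nitrogen, it will be partly protonated in neutral Tris, cross membranes less readily and associate with alginate carboxylates. Its free base can coordinate zinc, whereas calcium has little affinity for amines. That could concentrate it near the cells or trap it, although competition from abundant Tris makes tight trapping less likely.

Conversion at 24 hours will therefore probably be incomplete and may differ appreciably between the recipes. Fresh zinc beads are the tentative favourite. That direction is uncertain, but it is clear that the trials do not establish calcium as better for this job.

The sensible course is to split the piperazine preparation between fresh zinc and calcium beads, compare conversion and ee at 24 hours, and purify from the better batch. Beads and liquid should both be extracted after basification, so that retained amine neither distorts the comparison nor gets discarded.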